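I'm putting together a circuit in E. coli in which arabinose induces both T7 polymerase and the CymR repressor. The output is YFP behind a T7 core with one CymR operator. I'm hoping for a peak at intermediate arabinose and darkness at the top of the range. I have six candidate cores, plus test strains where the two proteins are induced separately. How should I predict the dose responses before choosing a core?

Plan for output to climb again at high arabinose. Fully repressed T7 promoters leak in proportion to drive, x = T/K_A, where T is polymerase level and K_A is the core's activation constant. A fixed baseline would miss that rise. With R as repressor level, use:

G = β + αx^m / [1 + x^m + (R/K_R)^n] + δx

1. Calibrate T and R with reporters in the same cassettes. Check each promoter without polymerase, adding any host activity to its background β.
2. Titrate polymerase without CymR on one core to fit α, β, K_A and m, leaving m free.
3. At fixed, fairly strong drive, raise CymR until output plateaus while CymR is still increasing. Fit K_R and n, then take δ = (floor − β)/x.
4. Get the other five K_A values from unrepressed output at subsaturating polymerase.
5. Check that floor minus β stays proportional to x with a very different core and a second polymerase level. Evidence for the latter is thinner.

Now insert T and R for each arabinose dose and plot predictions logarithmically. Choose a core with an adequate peak and tolerable δx at the highest dose. Extra CymR will not lower that term.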